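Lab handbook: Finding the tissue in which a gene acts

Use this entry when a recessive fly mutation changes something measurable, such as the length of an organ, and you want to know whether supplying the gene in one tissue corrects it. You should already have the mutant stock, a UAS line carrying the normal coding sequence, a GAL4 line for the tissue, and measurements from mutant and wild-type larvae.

1. Look up the driver's insertion site and whether it is homozygous lethal. An insertion in a gene the tissue needs is a second mutation, however healthy the stock looks.
2. Above all, use mutants carrying one driver copy (D) as your baseline. Against plain mutants, a driver that worsens the defect hides rescue, and one that eases it imitates rescue.
3. Raise wild type (W) and mutants with driver plus UAS (R) alongside them. Match the driver chromosome and reporter in D and R so that neither explains a difference. Exclude Tubby larvae, because body shape can affect organ length.
4. Report the difference in means, D − R, with its confidence interval, and the fraction rescued, (D − R)/(D − W). Interpret partial rescue cautiously, since it may only correct the driver's contribution.
5. If possible, add plain mutants (M), because D − M estimates that contribution. UAS-only mutants reveal leak, and driver-carrying wild types show whether the driver acts alone.
6. Confirm with an independent driver, checking its expression pattern, because another tissue could supply the rescue.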